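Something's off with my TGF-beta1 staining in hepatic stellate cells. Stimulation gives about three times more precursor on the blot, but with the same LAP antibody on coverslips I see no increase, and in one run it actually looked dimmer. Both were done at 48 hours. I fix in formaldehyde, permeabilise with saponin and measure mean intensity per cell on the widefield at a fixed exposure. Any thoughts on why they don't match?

My best bet is that the antibody sees denatured LAP well but struggles with the folded, crosslinked latent complex. Try 1% SDS for five minutes after fixation, alongside a 0.1% Triton coverslip in case saponin is limiting access.

Stimulated stellate cells also spread, so mean intensity can fall while total protein rises. Check this first by reanalysing your existing images for background-subtracted integrated intensity per cell.

Finally, latent TGF-beta1 is deposited in matrix, which scraped lysates include but cell outlines can miss. Look between cells on an unpermeabilised coverslip.

If integration restores the increase, it was geometry, and if SDS does, it was masking. If neither helps and the matrix is negative, try an antibody against another epitope and rely on the blot for quantity.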